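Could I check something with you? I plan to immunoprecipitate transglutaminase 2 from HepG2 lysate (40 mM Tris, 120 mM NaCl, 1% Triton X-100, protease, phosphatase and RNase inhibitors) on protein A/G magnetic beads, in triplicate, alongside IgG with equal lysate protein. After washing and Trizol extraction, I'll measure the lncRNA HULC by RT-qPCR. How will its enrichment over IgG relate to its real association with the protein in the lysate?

I'll start with what differs between the two tubes. The lysate, beads, washes and extraction are shared, so RNA sticking to beads or to immunoglobulin in general should be similar in both, provided the IgG matches in species and amount. What the IgG tube lacks is captured protein. Could any captured protein drag HULC along, creating a background that doesn't cancel?

To mislead me, that extra carryover would have to rival the bead background itself. I'd worry most with a very basic protein, a large aggregate or something that brings down ribosomes. Transglutaminase 2 is a largely soluble, acidic protein, and with cleared lysate, near-physiological salt and 1% Triton, I see no particular reason for it to trap RNA wholesale. Carryover might explain a marginal difference, but it is an unlikely source of a solid, several-fold enrichment. Measuring an unrelated transcript of similar abundance in the same eluates would show whether the binding favours HULC.

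I also wonder about the enzyme cross-linking proteins into aggregates after lysis, since no chelator is listed. That activity needs substantial calcium, though, and none is added. Calcium from washed cells, diluted into lysis buffer and kept cold, should support very little of it.

So I expect enrichment over IgG to track real association in the lysate. If an appreciable share of HULC is bound and survives washing, it will come out clearly above IgG, and if none is bound, the two should be similar. I'd elute and reverse-transcribe equal fractions, and report percent of input too, because the fold value depends on a small IgG background and doesn't measure the fraction bound. A positive result supports HULC being in a complex with transglutaminase 2 in that lysate, either directly or through a partner.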